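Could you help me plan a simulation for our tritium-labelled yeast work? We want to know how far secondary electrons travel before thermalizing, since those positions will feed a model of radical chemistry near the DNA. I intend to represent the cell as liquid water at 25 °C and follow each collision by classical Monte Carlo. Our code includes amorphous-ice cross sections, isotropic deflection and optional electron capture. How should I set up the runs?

The elastic data deserve your attention first. Ice values leave slow electrons, especially below 20 eV, farther out than radiolysis kinetics imply. Multiplying them by a constant until that distance matches still leaves low and high energies poorly fitted.

1. Load liquid-derived elastic mean free paths together with their matching angular distributions. Convert each path λ using σ = 1/(nλ), with n = 33.4 molecules per nm³. If angles are unavailable, use the liquid momentum-transfer cross section with isotropic deflection, which beats ice but falls short of the full treatment. Keep your ice inelastic data.

2. Below the tabulated energies, a workable extension has elastic values rising toward zero energy and vibrational values peaking near 1 eV. That peak position is fitted to photoinjection data.

3. For capture, divide the gas-phase dissociative attachment cross section by 7, and add autodetachment with an assumed ejection length of 1.0 nm (standard deviation 0.2 nm). Capture in the liquid is an assumption, and this setting is fitted to radiolysis.

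4. Results differ between labs, so run both elastic datasets with capture on and off, holding everything else fixed. Capture also shortens distances at 5–15 eV, so an overshoot there cannot single out the faulty input.

5. Below 2.5 eV, compare with photoinjection distances. At 8.0–14.1 eV, compare root-mean-square electron–partner separation, including locally ejected electrons, with the model-inferred radiolysis radius of 6.9–8.3 nm. Expect only partial agreement there. Above several hundred eV, use continuous-slowing-down ranges as an approximate guide. Matching a target used in tuning validates nothing, and tuned inputs favour the dataset they were tuned around.

These checks concern plain water, so describe the yeast distances as a water approximation. If both datasets miss, examine energy loss, capture and your definition of distance. If ice fits all three regimes, keep it and report the sensitivity. If ice overshoots and liquid data do better, run the yeast model with liquid data.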